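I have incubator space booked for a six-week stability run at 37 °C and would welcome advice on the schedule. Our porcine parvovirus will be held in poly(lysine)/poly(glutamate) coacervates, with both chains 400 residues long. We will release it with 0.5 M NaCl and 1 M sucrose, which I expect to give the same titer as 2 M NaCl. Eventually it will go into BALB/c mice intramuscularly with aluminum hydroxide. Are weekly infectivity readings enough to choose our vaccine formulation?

Those readings arise from virus infecting cells after serial dilution, and they reveal little about the mixture in the syringe. Your two release solutions give similar titers even though the sucrose one leaves some coacervate intact. Injected with alum, that material raises less binding IgG than free virus, without any heating. Expect a gap that ELISA can detect.

Inspect a fresh preparation under the microscope at dosing concentration. Immunize with it unheated, alongside free virus in buffer, free virus in 0.5 M NaCl and 1 M sucrose, and a polypeptide-only control. Hold antigen and alum doses equal. Assay serum dilutions on native virus and report geometric mean titer ratios against both free-virus groups, with confidence intervals.

Keep your present polymers until you have that comparison, because the solution or the droplets could be responsible as well as the chains. Follow up a deficit by measuring alum adsorption in buffer, release solution, and release solution with polypeptides, using alum-free blanks for sedimenting droplets.

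Move the incubator booking back and immunize first.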